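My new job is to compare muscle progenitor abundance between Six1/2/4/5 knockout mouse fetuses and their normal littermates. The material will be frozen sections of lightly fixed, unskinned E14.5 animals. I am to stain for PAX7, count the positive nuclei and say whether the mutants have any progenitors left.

My instinct is to run citrate retrieval and trust it if the littermates light up. But that wouldn't validate a mutant zero. In this genotype, citrate can leave cells unstained that cold acetone makes visible. The observation hasn't been rigorously tested, though acetone costs me just 20 minutes.

I'll handle all the fetuses alike, skin included, and fix for 15 minutes in room-temperature 4% paraformaldehyde. The essential step is to split adjacent sections three ways. One set gets pH 6 citrate at 95°C for 15 minutes and cools for 20. Another gets −20°C acetone for 10 minutes and air-dries for 10. The third gets both. All are blocked in 0.5% Triton with 5% horse serum, and each set has a no-primary control.

I expect severe real depletion too, but I'll write "none" only if an independent progenitor marker is also negative. If acetone adds nuclei that neither the citrate-only nor the no-primary slides show, I'll count both genotypes with the better acetone treatment. Otherwise I'll keep citrate.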